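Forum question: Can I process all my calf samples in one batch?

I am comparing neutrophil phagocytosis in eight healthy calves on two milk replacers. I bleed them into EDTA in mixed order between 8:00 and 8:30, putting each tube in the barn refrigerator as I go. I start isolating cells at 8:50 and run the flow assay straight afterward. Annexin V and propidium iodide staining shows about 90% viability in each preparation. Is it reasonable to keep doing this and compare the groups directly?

Best answer: Yes, keep your single batch. Holding blood becomes a problem when it waits for much of a working day, because bovine neutrophils enter apoptosis even when refrigerated in EDTA or acid citrate dextrose. Viability is often marginal by six hours, so isolation should begin within three hours of the first bleed. Subtract your first bleeding time from your isolation start time and you get fifty minutes, comfortably inside that limit. Your mixed order also spreads the short wait across both diets. Go ahead and compare phagocytosis between the groups as planned.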